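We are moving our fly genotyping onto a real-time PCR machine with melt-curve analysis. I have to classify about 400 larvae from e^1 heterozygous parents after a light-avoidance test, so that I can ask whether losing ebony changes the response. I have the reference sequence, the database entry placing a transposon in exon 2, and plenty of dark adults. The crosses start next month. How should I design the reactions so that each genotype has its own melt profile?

Most people would first design one product across the insertion site and another across a transposon junction, with different melting temperatures. That probably will not work, because e^1 can yield an apparently normal product across this site. Homozygotes would keep the wild-type peak and resemble heterozygotes, or wild types if no junction amplifies.

Results differ between laboratories, so amplify across the site in your dark adults and run a gel. A wild-type-sized band rules out the design, although it does not mean the gene works.

Since you only need loss of function, I would do the following.

1. Obtain e^11, which carries a deletion of about 500 bp, and outcross it to your control background for about six generations.
2. Locate the deletion with overlapping amplicons and sequence the shortened product.
3. Design one short product within the deleted segment and one across the deletion junction, with distinct melting temperatures.
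4. Confirm both peaks in known heterozygous larvae and only one in each homozygote. Intercross offspring should approach 1:2:1.
5. Verify loss by western blot if needed, since e^11 can have elevated mRNA without detectable protein.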